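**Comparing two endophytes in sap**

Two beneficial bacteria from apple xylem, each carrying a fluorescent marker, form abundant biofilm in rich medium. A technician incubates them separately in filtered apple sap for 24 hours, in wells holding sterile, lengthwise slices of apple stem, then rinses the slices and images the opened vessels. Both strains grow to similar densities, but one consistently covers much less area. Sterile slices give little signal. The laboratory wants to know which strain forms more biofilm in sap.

The standard procedure is to compare coverage directly. Its weakness appears when sap cultures are grown on bare glass or plastic, where the absence of a cellulose-rich wall may make a capable colonizer look poor. Such assays call for testing a carboxymethyl cellulose–dopamine coating before accepting a low value.

Here, however, the cells were scored on actual vessel walls. The surface that a coating would imitate is already present, and covering it would only make the assay less realistic. The direct comparison is therefore appropriate.

Image at least ten fields per condition, selected without regard to bacterial signal. Set the threshold using sterile slices, and confirm that cells of both strains are readily detected. For each field, divide the fluorescent area by the total vessel wall area examined. Average the fields within each independent culture, then report the difference between strains with a confidence interval, treating cultures as the replicates.

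Similar growth makes starvation an unlikely explanation. The strain with greater coverage forms more biofilm under these static conditions, although flow in a living stem may alter the amounts.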